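# Choose defective interfering particle batches by interference

When influenza defective interfering (DI) particles grow without helper virus in complementing cells, which supply their missing protein, very low production multiplicity gives normal titers but much weaker antiviral activity. Batches made at 0.0001 plaque-forming units per cell resemble those made at 0.01 in plaque and hemagglutination titers, yet contain much less DI RNA and suppress a low dose of standard virus over tenfold less. Matching batches by titer therefore hides large differences in potency.

One possible explanation is that complementation makes the DI segment dispensable, so particles lacking it multiply and count in titers without interfering. Alternatively, the segment may be copied or packaged poorly in the longer, low-multiplicity cultures. Selecting by interference works either way.

Produce at a multiplicity of 0.01 by default, although its advantage over 0.001 is uncertain. Going higher backfires: 0.1 gives similar DI RNA levels but slightly lower titers and weaker suppression, so RNA alone cannot rank batches either. For a new system, compare 0.1, 0.01, 0.001 and 0.0001, and keep the strongest suppressor. Harvest each at its plaque titer peak, since titers then fall.

Measure interference with 125 μL of each batch per million non-complementing cells, and include a medium-only control. Add standard virus at a low challenge multiplicity, such as 0.01, and count the virus released at 24 hours by plaque assay on non-complementing cells. A challenge multiplicity of 10 hides batch differences.

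If you already rely on a low-multiplicity batch, compare it with a strongly suppressing 0.01 batch at equal plaque titer, replicating the interference assay. Weaker suppression, beyond assay variation, shows that titers mislead, but not why. In that case, replace the batch, even if its DI RNA looks normal. If both suppress strongly and equally, with virus still countable, titers suffice for matching these batches until the seed or process changes. If neither suppresses well, the comparison clears neither.

The mismatch is established for DI244, a segment 1 deletion, made in MDCK cells supplying the PB2 protein and tested against one influenza strain in culture. Do not assume that other systems escape it, or that the ranking holds in animals. Hemagglutination remains right for tracking particle recovery while purifying one batch, because only the particle count matters there. When you need antiviral potency, choose the batch by interference at low challenge.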